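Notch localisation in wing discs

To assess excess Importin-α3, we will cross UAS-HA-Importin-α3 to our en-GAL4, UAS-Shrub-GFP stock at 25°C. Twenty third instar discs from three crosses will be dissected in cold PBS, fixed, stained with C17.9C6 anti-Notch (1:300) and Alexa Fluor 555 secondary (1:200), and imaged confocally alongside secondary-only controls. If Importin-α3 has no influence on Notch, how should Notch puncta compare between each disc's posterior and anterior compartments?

I start by listing what distinguishes the two compartments. Comparing within a disc cancels most variation in fixation, staining and imaging, but en-GAL4 drives both transgenes in the posterior. Those cells therefore have GAL4, HA-Importin-α3 and Shrub-GFP, while the anterior cells essentially have none of them.

Could GAL4 or the general burden of extra protein redistribute Notch? It would have to disturb trafficking appreciably, and I would expect little of that from this driver at 25°C.

Shrub-GFP worries me much more. Shrub is the fly Snf7, a core ESCRT-III subunit that must polymerise and disassemble to sort receptors into multivesicular bodies. Overexpressing it with a bulky GFP tag interferes with that cycle, so it acts as a dominant negative as well as an endosomal marker. Notch travels through this pathway and accumulates in enlarged endosomes when sorting stalls. C17.9C6 recognises the intracellular domain and will show that trapped receptor. This effect is confined to the same compartment as the importin, so the anterior comparison cannot cancel it, and secondary-only controls will not reveal its cause.

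Even if Importin-α3 does nothing to Notch, I expect more prominent Notch puncta in the posterior: larger, brighter and probably more numerous, with many overlapping or adjoining Shrub-GFP. To isolate the importin's contribution, I would compare posterior-to-anterior ratios against en-GAL4, UAS-Shrub-GFP discs carrying a neutral transgene such as UAS-lacZ. Better still, I would omit Shrub-GFP and identify endosomes by staining for Hrs or Rab7.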